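A total exaggerates any one component when something else feeds it too. Yeast researchers, for example, estimate how far broken DNA has been cut back from the brightness of a protein that coats the cut region. The protein also forms clumps of unknown nature without any cutting back, so brightness should overestimate the process, even when it changes in the expected direction.

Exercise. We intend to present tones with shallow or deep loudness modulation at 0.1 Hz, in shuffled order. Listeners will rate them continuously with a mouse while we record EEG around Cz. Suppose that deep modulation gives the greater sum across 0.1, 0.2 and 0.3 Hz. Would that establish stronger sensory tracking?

Solution. The manipulation could change two contributors to one sum, so an increase cannot be assigned to either. Tracking corresponds to the coated DNA, and rating activity to the clumps. Deeper modulation invites larger rating adjustments, and rating can generate harmonic peaks with barely any change at the fundamental. The expected result could therefore arise without stronger tracking.

Repeat both depths without the mouse. Remove the transients evoked by rising loudness, treating every condition alike, because their recurrence also produces spectral peaks. Compare depths at 0.1 Hz only, unless a harmonic holds up without rating. Should the cleaned fundamental prove inconsistent, as it can for sound, conclude that no reliable tracking was detected.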